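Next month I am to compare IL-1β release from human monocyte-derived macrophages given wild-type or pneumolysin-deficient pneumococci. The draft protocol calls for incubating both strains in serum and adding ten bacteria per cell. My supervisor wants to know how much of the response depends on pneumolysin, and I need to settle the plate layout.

Above all, I must measure intracellular bacteria beside IL-1β, with and without serum. THP-1 macrophages over-ingest one Group A Streptococcus mutant, and opsonization increases that uptake while narrowing its IL-1β deficit. Pneumococci may or may not do likewise.

If my loads differ, that alone explains nothing, because release sometimes ignores uptake. I would need matched loads or a cytochalasin D block, confirmed in both strains, before crediting ingestion. I will lay out four infection conditions, each with cytokine wells and wells for early and late colony counts.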